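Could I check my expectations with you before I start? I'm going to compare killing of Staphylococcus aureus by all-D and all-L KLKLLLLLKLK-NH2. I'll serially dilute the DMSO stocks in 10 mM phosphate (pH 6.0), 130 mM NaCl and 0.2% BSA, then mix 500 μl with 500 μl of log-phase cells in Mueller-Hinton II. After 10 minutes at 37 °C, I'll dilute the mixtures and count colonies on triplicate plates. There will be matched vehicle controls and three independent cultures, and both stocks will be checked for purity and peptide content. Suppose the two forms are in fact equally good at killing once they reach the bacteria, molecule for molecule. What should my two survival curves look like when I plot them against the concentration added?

The BSA catches my eye, because albumin is chiral and could hold on to one mirror image more than the other. After mixing you have 1 mg/ml, roughly 15 μM, which is enough to bind some peptide. But would it bind them differently enough to matter? This sequence is just leucines and lysines, so its binding should be driven mostly by hydrophobicity and charge, which are identical in both forms. Even if half the peptide were bound and one form bound twice as tightly, the curves would separate by only about 1.5-fold, less than one doubling dilution. A large gap would need both heavy binding and a strong preference, and I see little reason to expect that preference. As for the broth, it is autoclaved and supplies no active protease to remove the L form.

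So I'd expect two essentially overlapping curves, near 100% survival at low concentrations and then falling steeply over the same range. The concentrations giving 50% or 90% killing should agree within about the scatter among your three cultures.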